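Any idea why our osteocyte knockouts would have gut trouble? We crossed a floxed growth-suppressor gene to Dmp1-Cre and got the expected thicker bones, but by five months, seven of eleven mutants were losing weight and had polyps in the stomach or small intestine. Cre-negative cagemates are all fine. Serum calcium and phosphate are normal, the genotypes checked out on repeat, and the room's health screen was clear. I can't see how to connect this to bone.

My best bet is that you're deleting the gene in the gut itself. Dmp1-Cre, particularly the widely used 10 kb line, isn't confined to osteocytes. It also recombines in osteoblasts, skeletal muscle and some stomach and intestinal mesenchyme. Losing a growth suppressor in that stroma can drive polyps in the overlying epithelium, as happens with Lkb1 or BMP signaling, and the resulting bleeding or obstruction would explain the weight loss.

Less likely is germline or early embryonic recombination, which routine genotyping can miss. A circulating signal from bone comes a distant third.

I'd work through it in this order:

1. Run a PCR specific for the recombined allele on polyps, normal-looking gut, liver and spleen, with bone as the positive control and Cre-negative gut as the negative. Recombination concentrated in bone and gut supports local Cre activity. A strong band everywhere suggests germline or early deletion, in which case screen the breeders and replace any carrying the deleted allele.
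2. Separate epithelium from stroma with EDTA and test each, since whole tissue can dilute a small deleted population. Have a pathologist examine the polyps too, as stroma-rich hamartomas would fit.
3. Cross in a reporter such as Ai14 and section the stomach and intestinal Swiss rolls, staining for PDGFRα and EpCAM. Someone's existing Dmp1-Cre reporter tissue could save you months. Staining for Cre itself can miss earlier, transient expression.
4. If the gut is recombined, confirm the bone result with another driver, such as Sost-Cre or postnatally induced Dmp1-CreERT2, checking its gut activity first because neither is perfectly specific. I'd only pursue a bone-derived signal if the polyp stroma proves unrecombined.

Meanwhile, involve your vet, weigh the mutants at least twice weekly, watch for pallor and dark stools, and agree on humane endpoints. Collect your next bones at eight to twelve weeks, inspecting each gut as you go, because anemia and poor nutrition will confound the skeletal measurements.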